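Cells carrying inherited DNA edits can be clustered into a family tree. Freeze that tree, refit its dates, and the growth rate may imply implausibly quick doublings, possibly because misplaced cells force divisions early. The general danger is that estimated quantities must accommodate whatever was imposed.

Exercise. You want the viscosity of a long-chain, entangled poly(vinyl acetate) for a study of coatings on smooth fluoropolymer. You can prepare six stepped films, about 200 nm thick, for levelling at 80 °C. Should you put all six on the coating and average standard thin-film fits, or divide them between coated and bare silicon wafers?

Solution. The standard fit dictates what happens at the wall, and errors in dictated terms pass into estimated ones, however many replicates are averaged. Zero slip matches the frozen tree, and fluidity matches growth. Any sliding would make all six viscosities too low.

This could be serious. Polystyrene on amorphous fluoropolymer keeps a slip length of 300–350 nm above roughly 100 kg/mol, scaling as monomer size times monomers between entanglements. Only short chains have tens of nanometres. Your polymer's value needs measuring.

Divide the films. Tree and dates can be inferred jointly, but slip and viscosity need a reference. Anneal three matched pairs of different thicknesses, and fit the bare-silicon films without slip for surface tension over viscosity. Fix that ratio and fit only slip on the coating. The pairs should agree on one slip length.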